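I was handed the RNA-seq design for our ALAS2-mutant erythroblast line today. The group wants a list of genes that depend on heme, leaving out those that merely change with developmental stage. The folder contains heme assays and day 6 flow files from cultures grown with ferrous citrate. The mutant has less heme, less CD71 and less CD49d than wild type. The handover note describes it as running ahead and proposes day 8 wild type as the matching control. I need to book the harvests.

My whole gene list depends on whether that mutant really is ahead. With little heme and excess iron, both markers can be low in immature cells, so I cannot count CD49d as a second witness. If the mutant is behind, an older control widens the gap, and ordinary late genes will appear heme dependent.

I will therefore get May-Grünwald-Giemsa slides first, have someone hide the labels, and stage by nuclear condensation and cell diameter. Color and globin levels cannot settle this, because the mutation affects them anyway. I also want a mutant arm given 1 mM 5-aminolevulinic acid. Recovery of heme and mature forms, with fewer rings on Prussian blue, would support a lag caused by heme deficiency.

The evidence for such reversals is slim, so my slides must choose the control. I will bank wild type on days 4, 4.5, 5, 6 and 8, without marker sorting, and use the latest harvest that looks no more mature than the mutant. Genes still reduced against it become candidates that delay is unlikely to explain. Any protein follow-up will need its own stage comparison.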